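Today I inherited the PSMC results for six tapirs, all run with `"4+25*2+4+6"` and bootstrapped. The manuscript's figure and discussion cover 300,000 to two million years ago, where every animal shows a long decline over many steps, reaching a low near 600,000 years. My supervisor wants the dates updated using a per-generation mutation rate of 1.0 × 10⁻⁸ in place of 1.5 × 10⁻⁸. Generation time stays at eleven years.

The window begins about 27,000 generations back, well beyond the first time interval, and the decline stretches over many steps. That settles how much work this needs.

If we were interpreting the young end, I would worry about a lone inflated interval. Splitting the first interval can either produce or remove one, depending on the genome, so I would compare the unsplit pattern with both split patterns for each tapir. Nothing in this manuscript rests on those intervals. The existing fits and their shared pattern can stand.

I only need to rescale. Dates are proportional to generation time divided by mutation rate, so each is multiplied by 1.5. The low moves to about 900,000 years, and the same stretch of curve now covers 450,000 to three million years. Ne also rises by a factor of 1.5, while the shape stays the same.

I'll replot the main runs and bootstraps with `psmc_plot.pl -u 1.0e-8 -g 11`, correct the dates in the text, and put both assumptions in the legend.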